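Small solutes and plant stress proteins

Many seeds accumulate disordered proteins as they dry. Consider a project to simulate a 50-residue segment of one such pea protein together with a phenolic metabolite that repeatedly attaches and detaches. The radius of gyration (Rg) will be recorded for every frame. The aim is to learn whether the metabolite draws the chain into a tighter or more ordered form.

Simulate the segment without the metabolite, using the same protocol and a similar length, and make this apo run the reference. Detached frames seem to offer a free control, but in replica exchange simulations of a disordered androgen receptor fragment they are about 1 Å more expanded than apo, which mimics compaction on binding. For a seed protein, assume neither agreement nor disagreement between the two baselines.

Call a frame bound when any protein and ligand heavy atoms lie within 6.0 Å. Compare bound, unbound and apo Rg with blocking errors. Should unbound and apo differ beyond error, report both and try longer runs or repeats before claiming a size change.

Next measure helicity, because a constant mean size can conceal a gain in compact helical states. Sum (1 − x⁸)/(1 − x¹²) over six-residue windows to obtain Sα, where x is Cα RMSD from an ideal helix divided by 1.0 Å. Plot free energy against Rg and Sα. Begin with Sα > 6.0 and Rg < 1.3 nm, adjust to the apo surface, and vary the Sα cutoff. Judge the metabolite by the bound-minus-apo population of that region alongside the change in Rg.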